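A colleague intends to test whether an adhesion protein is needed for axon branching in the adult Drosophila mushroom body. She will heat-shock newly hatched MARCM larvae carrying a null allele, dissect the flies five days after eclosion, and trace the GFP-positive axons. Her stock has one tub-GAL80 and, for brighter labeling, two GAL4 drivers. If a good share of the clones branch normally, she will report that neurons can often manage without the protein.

**Review.** The conclusion rests on the normally branching clones, and those are the ones whose genotype needs proof. In the larval central brain, neuroblasts often cease to express tub-GAL80 while still carrying it intact, and so found green lineages that never recombined. How far this affects adult clones is unsettled, but adult brains can't be presumed free of it, so the larval precautions are the place to start.

Above all, she should put a GAL4-independent marker, such as ubiquitin-promoter RFP, distal to the FRT on the GAL80 arm. Homozygous mutant cell bodies will lack it.

She should also drop one driver and add a second tub-GAL80, with both copies distal to the FRT on that arm. In larval reporter lines, extra GAL4 raises background and extra GAL80 lowers it.

To check her own material, she should count clones in about 20 adult hemispheres each from shocked and unshocked siblings of equal age, reared alike. Frequent unshocked clones call for a shocked group without FLP too.

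I recommend proceeding, with only RFP-negative clones counted as evidence that the protein is dispensable.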